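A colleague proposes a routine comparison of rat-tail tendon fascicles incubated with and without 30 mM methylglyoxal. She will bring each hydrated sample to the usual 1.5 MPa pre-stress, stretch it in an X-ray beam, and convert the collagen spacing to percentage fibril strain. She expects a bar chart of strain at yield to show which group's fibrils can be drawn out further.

Rat-tail fibrils treated this way begin with a D-period roughly 1–2 nm shorter than that of controls at the same pre-stress. Because strain is (D − D₀)/D₀, a smaller starting period D₀ raises it even when the final period is identical. A taller bar could thus reflect a lower start, a higher finish or both. She should first compare D₀ between groups, using each run's opening frame. I recommend proceeding with that amendment and, wherever the gap is appreciable, presenting absolute D at yield together with strain and stress.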